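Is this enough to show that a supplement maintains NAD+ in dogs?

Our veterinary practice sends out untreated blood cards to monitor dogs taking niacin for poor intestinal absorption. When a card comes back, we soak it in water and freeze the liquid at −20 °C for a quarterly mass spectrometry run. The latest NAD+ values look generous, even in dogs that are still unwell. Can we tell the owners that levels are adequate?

Not yet, because your freezer step may have raised them. Cards lose NAD+, yet their water eluates can gain it while frozen, perhaps doubling or more, so a deficient dog could look fine. Surviving enzymes are the likely cause, and treating old tubes won't undo it. Resample onto guanidinium-coated cards, or mix each new eluate with two volumes of acetonitrile before freezing. Keep cards cold and extract promptly. The evidence is limited and comes from human blood, so compare fresh and stored canine aliquots over a full quarter, accepting 85–115% of the starting value.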